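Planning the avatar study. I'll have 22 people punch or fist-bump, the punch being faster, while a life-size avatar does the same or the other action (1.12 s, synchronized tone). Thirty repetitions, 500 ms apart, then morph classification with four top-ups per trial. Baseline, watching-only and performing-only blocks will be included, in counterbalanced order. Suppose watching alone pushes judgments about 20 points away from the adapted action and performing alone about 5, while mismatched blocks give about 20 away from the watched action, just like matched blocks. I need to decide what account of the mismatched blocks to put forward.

The account to put forward is that the aftereffect in the mismatched blocks is driven by visual adaptation to the watched action, with no detectable contribution from the action performed at the same time.

The single-modality blocks set the predictions. If the visual and motor effects simply added, matched blocks would give about 25 points and mismatched blocks about 15, both away from the watched action. If the motor effect dominated, the mismatched shift would reverse. Instead, matched, mismatched and watching-only blocks all give about 20, so the shift follows what people see, whatever they do.

Could people drift toward copying the avatar, so that the mismatched blocks contain no real conflict? Automatic imitation usually nudges timing and trajectory, whereas here it would have to turn an instructed punch into a fist bump, or the reverse, over most of thirty repetitions and the top-ups. That is unlikely for actions deliberately made at different speeds. More decisively, even complete copying would only turn a mismatched block into a matched one, and matched blocks are no larger than watching alone. Movement adds nothing measurable even when it fully agrees with the avatar, and its effect on its own is only a quarter of the visual one. Imitation therefore cannot be what makes vision look dominant.

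Performing alone does shift judgments by about 5 points, so I won't claim that the motor system has no influence on action perception. The claim is that this small influence is not evident once a visual adaptor is present. I'll report the within-person difference between matched and mismatched blocks with its confidence interval, set against the 10 points that simple addition predicts, to show how large a motor contribution the 22 participants rule out. Counterbalancing keeps block order from favoring any one condition, and the mismatched result can be written up as a predominantly visual aftereffect.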